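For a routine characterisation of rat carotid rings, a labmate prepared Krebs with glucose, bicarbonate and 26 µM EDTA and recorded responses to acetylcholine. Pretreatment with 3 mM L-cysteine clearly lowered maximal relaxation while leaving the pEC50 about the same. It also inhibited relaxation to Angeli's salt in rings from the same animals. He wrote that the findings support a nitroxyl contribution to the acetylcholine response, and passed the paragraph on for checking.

His conclusion is sound. The main concern with this kind of experiment is a false negative in buffer lacking a chelator, where cysteine can leave a real nitroxyl donor uninhibited, at least in healthy rat mesenteric arteries. His Krebs included EDTA, and both responses were inhibited, so that concern does not arise. He can proceed with the existing recordings.

The steady pEC50 is no objection. Scavenging may show up as a smaller maximum or as a rightward displacement, and either is sufficient. A fall in the maximum alone is a recognised pattern for acetylcholine in rat carotid arteries.

To finish the paragraph, he should give the change in maximal relaxation for each agent with its confidence interval. He should also subtract the pEC50 with cysteine from the control pEC50 and report that difference with its interval. Raising ten to that difference gives the fold shift.

The word "support" should stay as written. Cysteine reacts with substances other than nitroxyl, so sensitivity to it cannot identify the mediator with certainty.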